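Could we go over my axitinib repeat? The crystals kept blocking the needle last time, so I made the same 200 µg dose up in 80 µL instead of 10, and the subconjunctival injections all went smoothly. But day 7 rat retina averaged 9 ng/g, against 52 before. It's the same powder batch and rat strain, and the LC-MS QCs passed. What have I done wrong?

The 80 µL volume is very likely the problem. The same dose of slowly dissolving crystals can give severalfold lower retinal levels from a large bleb, even after a smooth injection. A rat's subconjunctival space comfortably holds about 10 to 20 µL, so your dose probably spread widely, which may increase loss to conjunctival blood vessels and lymphatics. Some may also have leaked back or moved into the lids and orbit.

A less likely contributor is underdelivery, since crystals settle quickly if dilution also thinned your vehicle. To distinguish the two, expel a few 80 µL doses into vials with your usual timing and assay them. If they contain close to 200 µg, the loss is at the eye. If they fall short, settling or syringe retention needs fixing too.

For the repeat, I'd return to 10 µL at 20 mg/mL and tackle the blockage directly:

1. Wet the powder to a smooth paste with vehicle containing 0.1% polysorbate 80 and 0.5% low-viscosity carboxymethylcellulose in saline, then dilute and bath sonicate briefly. Clumps are the usual cause of blocking.
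2. Check it under a microscope. Aim for particles mostly below 10 µm, and mill if you see long or coarse crystals. Milling speeds dissolution, so levels may differ from your original 52 ng/g.
3. Use a 25 µL Hamilton syringe with a short 29G or 30G thin-wall needle, moving to 27G if necessary. Vortex and load immediately before each eye, and confirm the delivered dose by assay.
4. Tunnel 2 to 3 mm under the conjunctiva, inject slowly, wait 30 seconds, and pinch the entry as you withdraw.

If it still blocks, use 20 µL at 10 mg/mL. Even that may lower retinal levels, so keep it to one site to limit spread, with a few rats on the original preparation for comparison.

It's also worth blotting each eye with a small sponge over the first few minutes and assaying that. You'll then know how much refluxed without waiting a week for the retinas, though a clean sponge won't rule out faster clearance from a larger bleb.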